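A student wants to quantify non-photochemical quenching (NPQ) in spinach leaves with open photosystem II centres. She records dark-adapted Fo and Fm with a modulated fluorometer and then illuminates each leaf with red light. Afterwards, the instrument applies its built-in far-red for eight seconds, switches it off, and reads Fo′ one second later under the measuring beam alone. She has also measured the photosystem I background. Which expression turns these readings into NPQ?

Fluorescence is proportional to measuring intensity multiplied by the fraction of excitations emitted. Let A contain that intensity and the emission rate constant, and let k, p and n be the rate constants for basal losses, photochemistry and open-centre quenching. With the photosystem I background subtracted throughout, Fm = A/k, Fo = A/(k + p) and Fo′ = A/(k + p + n).

A cancels only if it is the same in every reading. That can fail when Fo′ is recorded while built-in far-red is shining, because the source can raise the measuring intensity. Here the far-red is already off, so all three readings share the same A and the ordinary comparison holds.

Dividing gives Fo/Fo′ − 1 = n/(k + p). NPQ is defined as n/k, so we multiply by (k + p)/k, which equals Fm/Fo:

NPQopen = (Fo/Fo′ − 1) × Fm/Fo.

The last factor is essential, being five or more in healthy leaves. She can insert her background-subtracted readings directly and report the quenching present at the moment Fo′ was read.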